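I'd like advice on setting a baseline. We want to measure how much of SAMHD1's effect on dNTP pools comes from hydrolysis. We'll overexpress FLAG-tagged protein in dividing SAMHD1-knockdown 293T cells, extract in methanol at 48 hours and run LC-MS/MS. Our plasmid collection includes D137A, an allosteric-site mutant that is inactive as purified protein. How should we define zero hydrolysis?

Your candidate would be standing in for total absence on the strength of a result obtained elsewhere. Measures that disable something often only weaken it, and the remainder gets credited to another process. Retina researchers meet this when a standard drug cocktail leaves some darkness signalling running, probably through incompletely blocked receptors, and the response is mistaken for that of a separate light sensor.

D137A is your incomplete block, since it impairs activation but spares the active site. Abundant protein or cellular GTP might compensate, although that is untested. Any dNTPs it consumed would lower your baseline, making you underestimate the contribution of hydrolysis.

Overexpressed D137A can indeed give pools between those of empty vector and wild type. Not every lab finds this, so test it in your cells. Define zero with the catalytic mutant D207N, match its expression to wild type by FLAG blot, and confirm across independent transfections that its pools resemble empty vector. Run D137A alongside as a possibly partial enzyme.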